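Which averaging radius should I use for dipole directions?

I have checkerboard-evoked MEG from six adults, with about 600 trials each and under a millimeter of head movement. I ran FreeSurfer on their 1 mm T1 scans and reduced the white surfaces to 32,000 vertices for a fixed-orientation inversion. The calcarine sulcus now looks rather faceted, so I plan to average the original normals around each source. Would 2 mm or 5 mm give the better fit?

Best answer: I wouldn't expect either to help. At that mesh density, patch averaging shifts white-surface normals by around 10°, as does copying them from the full mesh. Even clean MEG only begins to distinguish orientations at around 15°. Besides, a better normal still describes a single boundary, which cortical columns may cross obliquely.

The change worth making uses the pial surface you already have. Link vectors, which run from each white vertex to its pial partner, lie about 25° from the normals, enough for your recordings to notice.

Take the vertex indices that survived white-surface decimation, select those same indices from the pial surface, and copy the triangles across. Decimating the pial mesh separately would scramble the pairs. Leave each source at its white position w and orient it along (p − w)/‖p − w‖, where p is the partner. Recompute the lead fields and invert again.

This advice has a narrow evidence base, so subtract your original model's free energy for each person. Above 3 favors the links, and below −3 favors your normals.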